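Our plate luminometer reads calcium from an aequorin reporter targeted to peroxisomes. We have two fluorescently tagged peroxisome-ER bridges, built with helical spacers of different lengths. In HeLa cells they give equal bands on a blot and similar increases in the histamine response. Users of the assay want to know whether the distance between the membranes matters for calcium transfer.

**Comparing bridges in plates**

1. Test both bridges and a non-bridging control with both control and ACBD5 siRNA. Native contacts made by ACBD5 can make unequal bridges look alike.
2. Give siRNA 72 hours and plasmids 24 hours before reading. Verify protein loss by immunoblot and detachment by faster peroxisome movement, since rescue presupposes lost contact.
3. Image sister wells for peroxisomal bridge signal and peroxisome distance from the nucleus. A spacer can change both, which neither blots nor luminescence reveal. Adjust DNA doses to match peroxisomal signal, then check position again.
4. Inject 100 µM histamine without calcium, then 1 mM calcium after recovery, to separate ER release from entry. Record calibrated baseline, peak and rise, with a cytosolic reporter in parallel to expose cell-wide changes.
5. Test the bridge-by-depletion interaction across independent transfections, because this asks whether removing native contacts changes the comparison.
6. Credit distance only if electron microscopy shows different gaps with comparable targeting, position, contact extent and cytosolic responses. Otherwise, report a construct effect. Matching is an untested precaution, so pilot it.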